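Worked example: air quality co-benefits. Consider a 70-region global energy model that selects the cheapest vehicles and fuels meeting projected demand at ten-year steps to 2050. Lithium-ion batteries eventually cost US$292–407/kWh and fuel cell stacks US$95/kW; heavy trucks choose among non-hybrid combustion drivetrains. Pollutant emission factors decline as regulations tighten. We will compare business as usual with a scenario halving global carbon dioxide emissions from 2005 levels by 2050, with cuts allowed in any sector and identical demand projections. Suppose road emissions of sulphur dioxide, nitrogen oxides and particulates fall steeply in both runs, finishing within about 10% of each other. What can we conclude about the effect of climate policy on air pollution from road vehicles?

A least-cost model cuts carbon wherever doing so is cheapest, and it changes vehicles only when the carbon price covers their extra cost. Road pollution is then calculated as the activity of each vehicle type multiplied by its emission factor. With demand fixed and the same tightening standards in both runs, climate policy can affect that pollution only by changing vehicles or fuels.

This makes the available vehicles and their prices decisive. At US$292–407/kWh, a 60 kWh battery costs roughly US$18,000–24,000. Pack prices have already fallen to roughly US$100–150/kWh, or US$6,000–9,000 for that battery. If an electric car avoids roughly 30 tonnes of carbon dioxide over its life, the excess price adds several hundred dollars per tonne to its abatement cost. That is enough to send the model to power stations, industry or biofuels for its cuts. The fuel cell stack price is less clearly pessimistic, but heavy trucks, a major source of road nitrogen oxides and particulates, cannot use either technology at any carbon price.

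Both runs are therefore steered towards combustion fleets meeting the same exhaust standards, and their similarity is largely built in. Cheaper batteries and zero-exhaust trucks could widen the gap well beyond 10%, although cheap batteries would also electrify some of the baseline fleet, and tyre and road wear would persist. The absolute benefit by 2050 is limited by how little exhaust pollution regulation leaves behind.

We can conclude that tighter standards drive the steep decline in this model, and that climate policy adds little under these technology assumptions. We cannot conclude that it has little effect on road pollution in general. To answer that, rerun both scenarios with realistic battery costs and with hybrid, electric and fuel cell trucks available, then compare the fleets and their emissions at each step.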